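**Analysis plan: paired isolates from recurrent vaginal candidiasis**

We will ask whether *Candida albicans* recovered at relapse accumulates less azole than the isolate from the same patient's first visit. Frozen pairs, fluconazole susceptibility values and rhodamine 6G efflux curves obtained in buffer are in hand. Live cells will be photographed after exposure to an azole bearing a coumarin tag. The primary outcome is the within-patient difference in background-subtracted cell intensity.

The existing curves come from buffer, where this azole can leave susceptible cells unlabeled regardless of glucose, concealing differences within pairs. We will therefore dose cultures growing in YPAD, starting at 1 µM for two hours, and introduce PBS only afterward. Runs will count only if a susceptible control is labeled. Since the probe remains antifungal, extended exposure can inflate its uptake. Membrane permeabilization is the suspected, unproven cause. A pilot time course against a less potent enantiomer will set the endpoint, which must precede any divergence between their signals.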